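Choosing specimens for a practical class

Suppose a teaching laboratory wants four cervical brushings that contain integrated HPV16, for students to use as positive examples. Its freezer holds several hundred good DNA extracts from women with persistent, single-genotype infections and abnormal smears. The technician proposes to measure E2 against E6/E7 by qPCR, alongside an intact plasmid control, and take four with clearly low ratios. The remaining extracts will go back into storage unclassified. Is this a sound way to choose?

Only the positive calls will be used here. The E2 ratio overlooks roughly one cervical integration in four, chiefly those with breakpoints in other genes. When the aim is to estimate prevalence or declare a specimen episomal, amplicons covering E1 through L1 are therefore needed. A clearly depressed E2 ratio, however, is seldom a false positive, and an overlooked integrant costs this class nothing as long as four others are found. The technician should run the two reactions as proposed, check that the plasmid reads close to 1, and take four clearly low specimens.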